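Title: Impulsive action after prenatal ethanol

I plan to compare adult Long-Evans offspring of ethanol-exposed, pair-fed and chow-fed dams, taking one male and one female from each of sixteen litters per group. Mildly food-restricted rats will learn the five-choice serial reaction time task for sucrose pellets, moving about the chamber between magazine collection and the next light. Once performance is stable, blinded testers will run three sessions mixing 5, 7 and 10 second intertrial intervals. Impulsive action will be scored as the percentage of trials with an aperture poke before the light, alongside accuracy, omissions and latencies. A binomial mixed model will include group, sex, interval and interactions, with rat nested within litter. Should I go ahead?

Let's ask what could make one group poke early more often without being worse at withholding a response. Prenatal ethanol can affect growth and appetite, so sucrose might be worth more to some rats. The pair-fed group helps separate ethanol from reduced maternal intake, while collection latencies and omissions should reveal a substantial motivational difference in the adults.

Movement is another candidate. A slower rat spends more of the interval eating and turning back from the magazine, leaving less time to poke prematurely. But crossing the chamber takes roughly a second or two, so the longer intervals leave every rat ample opportunity. We also have latencies to expose slowing, and the group-by-interval term shows whether a difference emerges as the wait lengthens.

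Then we have the denominator. A disengaged rat can look restrained because omitted trials dilute its premature percentage. Since omissions and accuracy are reported alongside that percentage, we would see this pattern and could interpret it accordingly.

Could the groups differ in learning or anticipating the light? Training to stable performance limits the first concern, and mixing intervals over only three sessions limits adaptation to a new fixed delay. Altered timing could still contribute to early pokes, but that would be a possible mechanism of premature responding, and the plan makes no claim about mechanism. Finally, exposure is assigned to dams, and the sampling and nesting respect that.

I would go ahead as planned. I am fairly confident that the main risks of mistaking nutrition, motivation or motor speed for impulsive action are either controlled or visible in the measures already being collected.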